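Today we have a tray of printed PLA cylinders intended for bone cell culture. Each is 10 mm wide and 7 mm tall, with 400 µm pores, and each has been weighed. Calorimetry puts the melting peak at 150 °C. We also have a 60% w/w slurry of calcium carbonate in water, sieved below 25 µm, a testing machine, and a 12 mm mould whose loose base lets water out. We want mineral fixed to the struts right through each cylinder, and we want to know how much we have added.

The setting I most want you to remember is plunger speed. You will be tempted to use 1–5 mm/min, as in an ordinary compression test. Water will come out, the force will reach its target, and you will end up with hardly any coating. Why, when the grains are so small? We think the slurry loses water and becomes too stiff to enter. Five millimetres of travel at 2 mm/min gives it two and a half minutes to drain. At 150 mm/min, it gets two seconds.

So begin by crushing a spare and picking a force below yield. Suppose that is 1200 N, roughly 10 MPa over this bore. Put a fresh cylinder in the mould with about 1 mL of slurry. In displacement control, drive at 100–200 mm/min right up to that force, then stop. Going faster buys you nothing. Rehearse on a spare, and if the machine overshoots, bring the stop trigger down before you think of slowing it.

The powder can still be damp. Leave it packed around the cylinder, where it will hold up the struts, and heat at 155 °C for 45 minutes. Set a timer, because a full hour takes the pores below 300 µm. Cool, sonicate in water for 30 minutes, and dry.

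Now divide the mass gained by the final mass. You should expect around 6–8%. Halve the decrease in pore width for the thickness, typically 10–30 µm. Slice one cylinder to see inside, and threshold its electron micrographs, looking for about 60% coverage. If you fall short, look at your speed first.

I should tell you that the evidence on slow pressing is preliminary and the drainage account is unproven. Whenever you change slurry, pore size or mould clearance, try several speeds with force and heating fixed, and pick one where uptake has flattened.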